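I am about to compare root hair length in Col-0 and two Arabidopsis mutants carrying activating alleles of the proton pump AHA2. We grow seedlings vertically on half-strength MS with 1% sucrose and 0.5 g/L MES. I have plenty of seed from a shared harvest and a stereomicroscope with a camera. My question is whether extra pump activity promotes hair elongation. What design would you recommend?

The most important choice is to use two buffer strengths. Your mutants can acidify ordinary plates until their hairs stop growing early, so they may rank below Col-0 there and above it when pH is better controlled.

Keep your current medium, and prepare a second containing 2.165 g MS salts, 10 g sucrose and 2.13 g MES monohydrate per litre. That gives 10 mM MES, provided the salts contain none. Set pH 5.7 with KOH, add 8 g agar and autoclave. Consider balancing the extra potassium in your ordinary plates.

Grow all three genotypes on both, photograph everything at three days, and measure several hundred hairs per group. Using seedlings or plates as replicates, test for a genotype-by-buffer interaction. Mutants that catch up or overtake at 10 mM were probably held back by acidified agar. Col-0 grown from pH 5.7 down to 5.0 will show what acidity alone does.

No optimal MES concentration is established. If the stronger plates still acidify, try more while confirming that Col-0 stays healthy.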